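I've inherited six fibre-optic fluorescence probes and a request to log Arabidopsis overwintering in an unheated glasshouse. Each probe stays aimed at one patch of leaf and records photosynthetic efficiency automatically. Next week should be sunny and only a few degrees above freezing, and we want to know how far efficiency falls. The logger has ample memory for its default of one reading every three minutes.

A curve logged at the default could blame the weather for inhibition my probes caused. Each reading fires a saturating pulse at the same chilled patch, and doing that more than hourly may depress efficiency substantially, however few photons it adds. I'll set 60 minutes and keep any daytime darkening near two minutes, since longer can stress leaves too. The threshold is uncertain, so I'll compare with similarly exposed plants read only before dawn, using daily Fv/Fm and one final ΦPSII. If my patches read lower, I'll log less often.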